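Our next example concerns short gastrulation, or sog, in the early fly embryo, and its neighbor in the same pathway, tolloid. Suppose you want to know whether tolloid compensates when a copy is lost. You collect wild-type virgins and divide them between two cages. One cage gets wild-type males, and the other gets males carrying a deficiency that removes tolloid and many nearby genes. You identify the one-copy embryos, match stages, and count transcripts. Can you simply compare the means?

Notice that the females in both cages came from one collection. You would worry if the mothers carried the deficiency, since losing many genes can alter the egg and lift zygotic expression until partial compensation looks complete. Here the deficiency arrives with the sperm, and both groups develop from the same kind of egg. So yes, go ahead. Divide the one-copy mean by the two-copy mean, double that ratio, and subtract one. That gives you the fraction of lost expression recovered, and resampling the embryos gives you its interval.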